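If you display peptides on phage, you naturally assume that the linker merely holds them. Yet a long, tagged linker can make a selective peptide stick to wells with no target in them. We don't know why, but it takes the two together.

If you study fungi, you might assume that a tag harmless to one secreted protein will be harmless to its relative. It can abolish activity while leaving delivery intact, again for unknown reasons. Both times, a supposedly passive attachment changes the thing under study.

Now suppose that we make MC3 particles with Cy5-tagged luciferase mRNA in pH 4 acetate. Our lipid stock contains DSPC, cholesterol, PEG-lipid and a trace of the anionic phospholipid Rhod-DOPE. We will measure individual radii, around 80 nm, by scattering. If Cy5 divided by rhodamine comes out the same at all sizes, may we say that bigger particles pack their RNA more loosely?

Look at what we are dividing by. It is another molecule with a supposedly passive attachment, and changing a molecule's charge can change its neighbours. Our phospholipid is the carrier this time, and rhodamine is the tag. Assume that it stays in the shell, and you will infer that RNA concentration halves whenever radius doubles.

But uniform packing gives that very result. Premixed Rhod-DOPE tracks the volume of these particles, probably because it is drawn into the core with cationic MC3 during mixing, just as mRNA is. So repeat the preparation with labelled PEG-lipid, which tracks area, and plot log dye against log cargo. If packing is uniform, you should see a slope of two-thirds, against one for Rhod-DOPE.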